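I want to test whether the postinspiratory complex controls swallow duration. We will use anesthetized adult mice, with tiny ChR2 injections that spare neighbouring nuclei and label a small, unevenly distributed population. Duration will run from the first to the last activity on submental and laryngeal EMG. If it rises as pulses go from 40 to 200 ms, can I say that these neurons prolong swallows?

Your interpretation assumes that exciting a small share of a circuit evokes its complete behaviour. Partial recruitment may instead hold muscles active while the stimulus lasts, without starting the self-timed program. Your tiny injections could do that, and you would report prolonged swallows when you had really measured the length of the light.

Indeed, a rising slope argues against swallowing here, since genuine swallows hardly change with pulse length. Sparse, uneven expression can, on the limited evidence available, give bursts in both muscle groups that grow with the pulse, end within it and peak in reverse order.

Subtract submental from laryngeal peak time in every trial, using water swallows to confirm that the normal value is positive. Classify negative-lag, pulse-following events separately as atypical mixed responses. Then refit duration for each mouse, using only events with a positive lag that outlast short pulses, and expect a slope near zero.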